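An amyloid researcher naturally assumes that little fluorescence means few fibrils. The standard dye, thioflavin T, glows when it lodges in their grooves. Yet amyloid-beta mixed with a non-ionic amphipol polymer can form abundant fibrils while the dye stays dim, possibly because the polymer blocks those grooves.

Cell biologists make a similar bet when they measure surface proteins by attaching biotin to exposed lysines. Mouse TMC1 arrives at the surface but labels poorly, probably because its lysines are pressed against the membrane or held in salt bridges. In both cases, an apparent shortage may really be a shortage of places to attach.

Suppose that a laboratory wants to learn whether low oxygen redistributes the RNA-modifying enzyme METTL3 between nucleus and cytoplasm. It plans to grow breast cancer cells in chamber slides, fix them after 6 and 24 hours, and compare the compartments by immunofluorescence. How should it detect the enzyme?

Once again, attachment is standing in for amount. The antibody's site is the counterpart of the grooves and lysines, and might be open in the nucleus but closed outside it. The enzyme would then seem to stay nuclear even as some moved out.

One popular antibody, Abcam ab195352, does overlook most cytoplasmic METTL3 in stained cells, though a covered site is only a proposed explanation. Its success in knockdown tests, and with both pools on western blots, gives no hint of this. The laboratory should choose Proteintech 15073-1-AP. It should then confirm cytoplasmic sensitivity by blotting separated nuclei and cytoplasm, and by staining a tagged version of METTL3 through its tag. All three readouts should agree on the direction of any shift, although their numbers may differ.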